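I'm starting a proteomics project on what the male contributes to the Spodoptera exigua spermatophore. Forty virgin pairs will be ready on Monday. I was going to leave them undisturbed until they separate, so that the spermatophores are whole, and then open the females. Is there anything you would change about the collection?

Yes, remove each female five minutes into copulation, easing the pair apart. The male will still produce a whole spermatophore, whereas a dissected one may carry her proteins despite washing. Keep him alive somewhere clean, wait for completion, then collect it, snap-freeze promptly and extract with protease inhibitors. Expect some cleavage anyway, since he appears to supply proteases himself. Learn the timing on a few pairs first. Purity is inferred rather than measured, so compare your results with natural spermatophores and virgin tracts from both sexes.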